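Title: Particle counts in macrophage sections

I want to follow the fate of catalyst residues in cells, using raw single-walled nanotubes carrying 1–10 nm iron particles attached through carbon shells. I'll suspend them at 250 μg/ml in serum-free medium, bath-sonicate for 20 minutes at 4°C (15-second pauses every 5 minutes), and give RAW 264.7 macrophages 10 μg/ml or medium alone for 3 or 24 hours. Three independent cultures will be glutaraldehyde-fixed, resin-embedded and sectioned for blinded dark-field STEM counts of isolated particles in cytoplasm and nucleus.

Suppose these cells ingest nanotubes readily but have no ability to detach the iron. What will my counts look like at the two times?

Let's trace where an isolated particle could come from if the cells cannot release one. The first candidate is sonication, since any iron shaken loose could be ingested and mimic cellular detachment. But our particles are held through carbon shells, and we are using a cold bath for only 20 minutes. That mainly loosens bundles and is much gentler than prolonged probe sonication. We might free a few particles, but to give substantial counts, many would have to come off and then cross a membrane into the cytosol. That seems unlikely, and a drop of the dosing suspension on a grid would show the starting level.

We could also mistake attached iron for free iron, because thin nanotubes have little contrast against resin. However, most ingested material will sit in recognisable bundles with clustered iron inside vesicles, so this should add only occasional miscounts near their edges.

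We should therefore expect isolated particle counts near the medium-only background at both 3 and 24 hours, with essentially none in nuclei and no substantial rise. We will probably see more iron-studded nanotubes inside cells at 24 hours, but the iron will remain with them.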